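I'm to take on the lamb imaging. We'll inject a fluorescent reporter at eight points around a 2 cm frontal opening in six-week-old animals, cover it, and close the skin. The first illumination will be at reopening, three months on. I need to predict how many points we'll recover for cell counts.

Bleaching is the obvious fear, but the label won't have been illuminated beforehand.

What bothers me is that my only landmark is itself growing. If an observation window wanders, its changing contents look like change in the subject. Ship-based plankton surveys can miss regional warming entirely, probably because their routes creep into colder water.

My route is the hole. If it shifts against the brain, I'll recover fewer than eight and blame the injections. Young Yucatan minipigs lose lateral cortex over the rostral gyrus beneath remodeling skull within 1–3.5 months, but keep the medial side. I can't assume that lambs match them, so I can't promise a number.

I'll favour the medial half in a pilot lamb, avoiding the sagittal sinus, and record vessel-to-rim distances all round at both operations. That should reveal any shift. For missing points, I'll follow the vessels and extend the opening, checking laterally first.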